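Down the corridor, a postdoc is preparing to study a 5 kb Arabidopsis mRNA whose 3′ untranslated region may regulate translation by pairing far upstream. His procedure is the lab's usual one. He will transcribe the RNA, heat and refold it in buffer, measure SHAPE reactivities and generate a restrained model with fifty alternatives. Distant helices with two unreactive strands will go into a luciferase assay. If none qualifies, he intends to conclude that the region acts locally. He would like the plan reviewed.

The RNA being probed is refolded and free of protein, while the function of interest occurs during translation. A pairing needed for that function does not have to be common in his tube.

In tomato bushy stunt virus RNA prepared this way, SHAPE-directed folding omits some functional long-range pairings, and suboptimal structures and small parameter changes fail to recover them. This happens partly because some are largely unformed, so the averaged reactivities steer the model away from them. Whether an Arabidopsis mRNA behaves likewise is untested. He should allow for omissions without assuming them, which takes little extra computing.

First, he should fold the sequence both with and without restraints, leaving pairing distance unlimited and other settings matched. A slope of 2.6 and an intercept of −0.8 kcal/mol are workable starting values.

Second, he should combine the distant helices from the two best structures. The restrained fold stays because, in the viral RNA, it finds functional helices that thermodynamics misses. The unrestrained fold gives only partial recovery there, on the evidence of a single pairing, and brings an unknown share of false leads.

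Third, he should drop the requirement for two unreactive strands. A functional pairing can have a highly reactive strand, or one that the model pairs elsewhere.

Fourth, he should compare the list with any known or covarying pairings. If both folds lack one, the first remedy to try is to free any forced end structures and search by direct complementarity or with a program that allows pseudoknots.

Finally, he should mutate each side of a candidate and combine the changes to restore pairing, retesting slight defects under competition.

I recommend removing the rule that an empty shortlist means local action, and building the luciferase constructs from the combined list, with compensatory rescue as the criterion for a functional contact.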